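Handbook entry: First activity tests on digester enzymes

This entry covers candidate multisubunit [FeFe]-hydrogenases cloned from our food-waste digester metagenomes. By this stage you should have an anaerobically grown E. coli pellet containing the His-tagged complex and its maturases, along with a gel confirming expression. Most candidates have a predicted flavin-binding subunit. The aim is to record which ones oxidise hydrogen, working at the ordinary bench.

1. Choose sonication. Detergent reagents can leave a complex purifiable but barely active, creating false negatives.
2. Sparge buffers with nitrogen and flush all samples with argon. This can preserve activity without a glovebox.
3. Per litre of culture, add 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. The additives may matter as much as avoiding detergent.
4. Pulse at about 20% amplitude, 5 seconds on and 5 off, until protein release stops rising. Stay below 10 °C to limit heat damage.
5. Spin sealed (20,000 × g, 20 minutes, 4 °C) and purify promptly on nickel to limit decay.
6. Assay extract and eluate with benzyl viologen at 578 nm, under hydrogen versus nitrogen. Record activity per milligram, because yield hides inactivation.
7. Check resin compatibility, then try buffers with and without fresh dithionite, which reportedly stabilises some hydrogenases.
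8. Before substituting detergent, compare both methods on a divided pellet with matched additives. Our default derives from just one enzyme.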